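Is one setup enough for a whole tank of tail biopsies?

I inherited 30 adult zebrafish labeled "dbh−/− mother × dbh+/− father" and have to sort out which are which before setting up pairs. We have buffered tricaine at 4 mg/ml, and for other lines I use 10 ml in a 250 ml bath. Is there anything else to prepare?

One setup will do, but make it with 5 ml of stock and 245 ml of system water, giving 0.08 mg/ml. About half your fish should be homozygotes, which survive that concentration but often die after your customary 0.16 mg/ml. They look like their siblings, so all 30 need the lighter dose, beginning with fish number one. Wait for the pinch response to disappear, and resist adding more for stragglers. There is no dose-response curve behind this advice, so genotype any losses. Check your pairs later too, as homozygotes occasionally die around spawning.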